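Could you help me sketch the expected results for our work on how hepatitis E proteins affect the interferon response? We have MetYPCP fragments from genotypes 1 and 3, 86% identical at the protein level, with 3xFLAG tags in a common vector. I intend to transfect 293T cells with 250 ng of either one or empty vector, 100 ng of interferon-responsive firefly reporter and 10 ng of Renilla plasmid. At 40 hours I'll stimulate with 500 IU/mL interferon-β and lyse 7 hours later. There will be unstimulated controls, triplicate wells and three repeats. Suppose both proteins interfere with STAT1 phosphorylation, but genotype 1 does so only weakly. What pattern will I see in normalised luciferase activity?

The reporter depends on phosphorylated STAT1 joining STAT2 and IRF9, so the more a fragment impairs phosphorylation, the less firefly luciferase interferon will induce. Renilla corrects for transfection efficiency and cell number, although not for how much viral protein accumulates.

Could genotype 1 look weak just because less of it is made? The shared vector, tag and dose make a large difference less likely, though fragments that are 86% identical can differ in stability, and their FLAG bands would tell you whether potency differs per molecule. For the pattern you are predicting, however, lower genotype 1 expression would only weaken an already weak inhibitor. It would widen the gap from genotype 3 and leave the order intact.

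Expect low, similar firefly/Renilla ratios in all unstimulated wells. After interferon-β, empty vector will give the strongest induction, genotype 1 will be slightly lower, and genotype 3 will be clearly the lowest. With three repeats, the small genotype 1 reduction may be indistinguishable from empty vector, while genotype 3 should stand apart.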